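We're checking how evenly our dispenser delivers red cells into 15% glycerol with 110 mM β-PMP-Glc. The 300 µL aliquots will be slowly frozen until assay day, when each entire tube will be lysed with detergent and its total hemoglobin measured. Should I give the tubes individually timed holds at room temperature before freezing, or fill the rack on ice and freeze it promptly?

Your second option gives cells only a short, cold encounter with a protective additive, which can make such an additive damaging. With this one, 5–10 minutes at room temperature improves survival, while cold or skipped incubation leaves it 10–20 points under glycerol alone. Half a dose can be harmful too, and the mechanism is unknown.

For that to mislead you, though, your measurement would have to depend on how many cells stay intact. You will lyse everything in the tube, so hemoglobin released during freezing counts just as hemoglobin released by detergent does. Extra cells may well burst, but the total delivered by the dispenser won't change. Timed holds would only add work. Fill the rack on ice and freeze it promptly.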